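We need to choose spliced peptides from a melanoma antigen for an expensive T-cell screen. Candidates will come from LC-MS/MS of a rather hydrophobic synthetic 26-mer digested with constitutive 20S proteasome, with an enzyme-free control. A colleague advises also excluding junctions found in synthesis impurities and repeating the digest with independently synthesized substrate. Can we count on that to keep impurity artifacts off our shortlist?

Yes. A false product cut from an impurity becomes undetectable when you digest a batch free of that impurity. Hydrophobic substrates are particularly at risk, and your control alone is insufficient because these fragments appear only once the proteasome cuts the faulty chain.

1. Order the independent synthesis, and search both undigested batches for faulty precursors, especially deletions. This also shows whether they share an error.
2. Digest both, subtract the enzyme-free products, and strike out every candidate whose junction occurs in a faulty precursor.
3. Set the same minimum length, say eight residues, for all products.
4. Separate products containing residue 1 or 26, in either splice partner, from internal products, and report each group's spliced share. Expect about a half and an eighth, respectively, so a combined figure would oversell splicing of the full antigen. Neither figure measures HLA presentation.

Drop candidates that disappear with the new batch. Send those recovered from both batches, with no matching precursor, to the screen, starting with the internal ones because they do not include your artificial ends.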